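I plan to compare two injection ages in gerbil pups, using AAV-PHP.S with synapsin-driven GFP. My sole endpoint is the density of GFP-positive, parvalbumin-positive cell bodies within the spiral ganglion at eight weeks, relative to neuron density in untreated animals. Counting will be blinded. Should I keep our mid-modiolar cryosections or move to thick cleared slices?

Best answer: People will warn that neuron loss flatters percentages, but measuring density against untreated animals already handles that.

A supposedly cell-specific label also invites caution, because in unfamiliar tissue other populations may share it and enter the tally. In sex-reversing mouse gonads, supporting-like cells mingle with ovarian granulosa cells, carry their marker and get counted with them. Your vector will likewise probably label most inner hair cells, and any claim of specificity would call for 220 µm sections perpendicular to the modiolus.

To inflate your endpoint, though, those cells would have to lie where you count. Hair cells sit in the organ of Corti, well outside the ganglion. Even if every one glowed, none would enter your density at either age. Keep the cryosections, sample matching turns in all groups, and count as planned.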